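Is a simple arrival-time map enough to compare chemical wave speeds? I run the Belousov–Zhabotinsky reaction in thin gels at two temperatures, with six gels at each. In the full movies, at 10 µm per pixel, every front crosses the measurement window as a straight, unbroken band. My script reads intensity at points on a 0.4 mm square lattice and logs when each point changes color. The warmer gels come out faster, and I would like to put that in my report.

Yes, that is enough here. For each front, use the arrival times T to calculate v = 1/√((∂T/∂x)² + (∂T/∂y)²), or fit a plane to T and invert the magnitude of its slope. Summarize each gel with one value, then compare temperatures with gels as your replicates.

A lattice can mislead when the pattern contains curls, collisions or wrinkles smaller than its spacing. Differently directed time gradients then partly cancel, so the calculated speed rises while the front appears deceptively flat. If one temperature produced more of that detail, even an identical script could put the speeds in the wrong order. You would check by coarsening the full movies in stages and following both speeds.

What settles your case is that the bands are straight in the 10 µm movies at both temperatures. Straightness inferred from the lattice alone would not have told you that. A straight front advancing steadily has the same gradient whether you sample it closely or sparsely, so go ahead and report the faster waves in the warmer gels, with your uncertainty.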